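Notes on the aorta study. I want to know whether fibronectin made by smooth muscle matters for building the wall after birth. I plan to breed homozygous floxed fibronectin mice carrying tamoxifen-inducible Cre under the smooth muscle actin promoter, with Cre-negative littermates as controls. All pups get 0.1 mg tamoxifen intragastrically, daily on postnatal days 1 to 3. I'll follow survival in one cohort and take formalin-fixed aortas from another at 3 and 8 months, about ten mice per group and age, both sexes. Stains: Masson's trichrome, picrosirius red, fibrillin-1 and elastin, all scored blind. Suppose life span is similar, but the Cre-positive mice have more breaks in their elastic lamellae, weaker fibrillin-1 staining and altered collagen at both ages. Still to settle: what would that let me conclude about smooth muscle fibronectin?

Three days of tamoxifen could leave some smooth muscle cells undeleted and still making fibronectin. That would matter if you saw nothing, but residual protein would tend to soften the defects you describe, and would not create them. It mainly limits your reading of the normal life span, so check aortic recombination before calling this fibronectin dispensable for survival.

Tamoxifen itself is covered by your treated littermates. Cre activity is not, although a brief pulse is a much less likely explanation for lasting lamellar breaks and reduced fibrillin-1 than loss of a known scaffold for microfibril assembly.

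Timing is the other limit. Deletion is permanent and your first sample is adult, so poor assembly and later deterioration could both contribute. Because most elastic lamella deposition finishes in the first weeks of life, defects present by three months fit an assembly problem well. Aortas taken at two to four weeks would test that directly.

You could conclude that fibronectin made by smooth muscle after birth is needed for a normal aortic wall, including intact elastic lamellae and normal fibrillin-1 and collagen organisation, and that plasma fibronectin does not fully compensate. The damage persists through adulthood without detectably shortening life at the level of deletion you achieved.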